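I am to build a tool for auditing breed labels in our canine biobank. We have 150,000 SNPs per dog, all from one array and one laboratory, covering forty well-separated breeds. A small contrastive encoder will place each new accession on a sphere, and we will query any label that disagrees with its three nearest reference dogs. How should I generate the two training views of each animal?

Platform effects would be the usual fear, but with one array and one laboratory I can leave those aside. What needs thought is that my way of damaging the data defines the puzzle the network solves. My instinct is to blank some entries, which announces the damage and leaves everything else exact. A learner given such copies can probably pair them by their surviving quirks, without discovering what makes different examples alike.

Here the quirks would be each dog's own combination of calls. Training could look fine while new accessions land beside the wrong breeds, and I would be challenging perfectly good labels. That explanation is untested, but with distinct breeds I should expect masking alone to give about four times the held-out clade error of unmarked allele changes, though the gap for individual breed labels may differ. Hiding more markers won't repair it.

So allele flipping will be my main augmentation. For every view in every batch, I'll draw a rate uniformly between about zero and 0.99 and flip each marker with that probability: 0 or 2 becomes 1, and 1 becomes 0 or 2 with equal chance. Masking comes afterward, as a supplement with its own rate.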